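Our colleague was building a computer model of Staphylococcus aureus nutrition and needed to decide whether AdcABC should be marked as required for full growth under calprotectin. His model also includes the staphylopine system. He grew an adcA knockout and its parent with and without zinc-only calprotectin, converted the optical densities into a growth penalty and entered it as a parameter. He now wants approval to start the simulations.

The parameter needs remeasuring with wild-type calprotectin first. Metals that the zinc-only protein leaves unbound appear to compromise zinc uptake through staphylopine, so every simulation could inherit an AdcA requirement that native protein does not create.

At fixed background metals, he should calculate each strain's blank-subtracted ratio of treated to untreated density, R, and enter 1 − R(knockout)/R(parent) for each dose, even if it is zero. His current value describes another metal environment. Evidence is too sparse to supply a conversion between them, so he must measure each in his strain.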